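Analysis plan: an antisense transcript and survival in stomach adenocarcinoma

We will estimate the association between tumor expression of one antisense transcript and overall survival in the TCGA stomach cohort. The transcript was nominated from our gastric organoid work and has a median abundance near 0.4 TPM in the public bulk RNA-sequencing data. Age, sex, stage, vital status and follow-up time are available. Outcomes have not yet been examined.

The abundance of 0.4 TPM shapes this plan. With so few reads, processing choices can reorder patients. Standard quantifications may correlate at only about 0.4 and lead to different survival conclusions, which a single model's confidence interval will not reveal. We will therefore analyze two in parallel.

1. We will obtain GDC STAR values, as log2(TPM + 1), and legacy RSEM values, as log2(normalized count + 1), from UCSC Xena. We will confirm that both include the transcript and were processed separately. Neither will be logged again.

2. STAR is designated the primary source in advance.

3. We will match primary tumors by patient, and by aliquot where barcodes permit, retaining patients with both measurements and complete clinical data.

4. We will measure agreement by Spearman correlation, Pearson correlation and the proportion falling on the same side of both medians, against a chance level of 50%.

5. Each source will be standardized within the retained patients as z = (x − mean)/SD, because their log units are not comparable.

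6. We will fit one Cox model per source, with continuous z, age, sex and stage, in exactly the same patients. If a covariate violates proportional hazards, both models will be stratified on it.

7. We will report both hazard ratios per SD with 95% intervals, the agreement statistics, and each pipeline and release.

Estimates of similar direction and size will be described as robust to the processing tested. If conclusions diverge, the primary estimate will stand and be labeled processing-sensitive. Significance in just one source will neither justify switching to it nor be taken as proof that the estimates differ.

Evidence on how often such disagreement occurs is limited, so step 4 checks it for our transcript. The comparison cannot identify the more accurate source or exclude specimen differences. Replication will require another cohort, and any microarray candidate must have a probe for the transcript.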